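## Your air collector and extraction kit can cost you species

When unpowered outdoor collectors sample airborne vertebrate DNA for metabarcoding, dry cotton gauze extracted with DNeasy Blood & Tissue recovers about twice as many taxa as smaller, differently mounted paraffin gauze extracted with Zymo Quick-DNA, paraffin's best pairing among four kits. Choosing that paraffin workflow can therefore halve your species list. The kit matters too: cotton's advantage nearly disappears with Zymo, and MagMAX can leave you with no identified wild species from either gauze.

Paraffin may interfere with extraction or PCR, but this isn't established. Cotton's larger area and different mount could instead catch more DNA.

Adhesive PCR plate seals used as collectors give multiple non-specific bands despite changes of kit, altered lysis times and inhibitor removal. The cause is unknown, as is whether they yield usable reads.

## Pair dry cotton with Blood & Tissue

1. Mount 7.5 × 7.5 cm sterile cotton gauze on steel rings and hang them for two days.
2. Deploy more than twelve per site where possible, because richness is still rising at twelve.
3. Extract each gauze whole with Blood & Tissue. Lyse for one hour and elute twice with 50 µL, incubating for five minutes before the first elution spin.
4. Amplify separately with Mamm02, using a human blocker, and V12S-U. Either primer pair alone misses about a third of their combined taxa. Run 40 cycles and pool triplicate reactions.

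The timings, volumes, blocker and PCR settings are workable, but not shown to beat alternatives. Even this workflow misses some wildlife.

## Check a coating before relying on it

If you want paraffin, dry equal small amounts of non-local vertebrate cells onto equal-sized, unexposed cotton and paraffin gauzes in triplicate. Include unspiked blanks and a gauze-free spike. Extract with Blood & Tissue and run spike-specific qPCR neat and diluted tenfold.

A paraffin shortfall beyond replicate scatter indicates interference, so use cotton. Narrowing on dilution suggests inhibition, while a persistent gap suggests extraction loss. The check doesn't measure capture, so if recovery is similar, keep cotton while field-testing matched areas and mounts.

## Choose by what you need to detect

These patterns hold for two-day winter sampling in a Queensland urban wetland. They aren't established for other sites, seasons, exposure times, adhesives, powered samplers or non-vertebrate targets, so pilot collectors side by side in those cases.

Greased slides and tape remain right for counting pollen or spores by microscopy. If you only need a list of common domestic animals at a similar site, paraffin gauze with Zymo finds the same ones once results are combined across collectors and both primer pairs. For wild vertebrates, start with dry cotton and Blood & Tissue.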